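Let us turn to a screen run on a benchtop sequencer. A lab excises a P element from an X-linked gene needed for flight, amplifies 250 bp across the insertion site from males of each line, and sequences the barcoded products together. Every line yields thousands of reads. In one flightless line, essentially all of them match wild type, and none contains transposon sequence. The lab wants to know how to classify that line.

All those reads are copies of the DNA between one pair of primers. Greater depth makes you surer of those 250 bases, and it tells you nothing about the rest of the gene. Yet a chromosome that has lost its P element without a trace may have gained or lost a few bases one or two kilobases away. We have too few examples to say how often, so you check the line in front of you.

What you need is breadth. Tile the promoter and the complete transcript with overlapping amplicons, going at least two kilobases in each direction, and sequence every tile. Give barcodes to the parental insertion stock, the background strain and other alleles as well, or inherited polymorphisms will look like new mutations. Keep even the smallest indel found only in the flightless line, and verify it from a separate PCR.

Then test females carrying that chromosome over a deficiency, and confirm the gene by rescue. If the defect maps here and your tiles are clean, extend them. Until this is done, you cannot say "precise," and you cannot say "background."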